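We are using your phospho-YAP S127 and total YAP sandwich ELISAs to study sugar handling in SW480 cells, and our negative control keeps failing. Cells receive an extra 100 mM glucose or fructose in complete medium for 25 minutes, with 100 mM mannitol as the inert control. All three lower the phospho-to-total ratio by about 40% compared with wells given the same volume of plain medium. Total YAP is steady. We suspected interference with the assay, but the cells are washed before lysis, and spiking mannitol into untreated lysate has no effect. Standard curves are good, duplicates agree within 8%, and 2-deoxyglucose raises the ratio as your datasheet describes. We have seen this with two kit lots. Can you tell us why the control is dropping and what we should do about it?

Your cells are most likely responding to osmotic stress. Mannitol is metabolically inert, but adding 100 mM of any of these compounds raises the medium from roughly 300 to 400 mOsm/kg. A mild rise like this can lower YAP phosphorylation through the osmosensor WNK and its target kinase OXSR1, which restrains the Hippo kinases. Stronger stress, from about 200 mM added sorbitol, tends to raise it instead. Your checks suggest the kit is working, and the mannitol is doing its job by showing that there is no sugar-specific effect so far.

Evidence for this reversal is mixed, so check it with your cells and solutes. The quickest test is to compare 25, 50 and 100 mM mannitol with 12.5, 25 and 50 mM added NaCl for the same 25 minutes. Include plain medium, 2-deoxyglucose and 400 mM sorbitol as a high-dose contrast, and measure osmolality if you can. Similar drops at matched osmolality would confirm the cause. If your stocks are in water, make them in medium so that serum and nutrients stay equal. If the mechanism matters to you, test whether OXSR1 knockout abolishes the drop.

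To confirm the drop independently of the kit, blot for phospho-S381 and with a different S127 antibody. Check nuclear YAP by staining and CTGF or CYR61 mRNA at one to two hours before calling the drop activation.

For the sugar experiment, I would use 5 to 25 mM sugar in glucose-free medium with dialyzed serum, adding mannitol to bring every condition to the same total. Complete medium already contains about 11 mM glucose for RPMI or 25 mM for high-glucose DMEM, which can mask a response. Deprive the cells for one to two hours with 25 mM mannitol present, then switch to the test media and sample at 0, 15, 30, 60 and 120 minutes. Keep serum constant, since fresh serum itself lowers phospho-S127. Expect withdrawal to raise the ratio and glucose to lower it.

If you need 100 mM, report each sugar relative to matched mannitol across at least three independent experiments.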